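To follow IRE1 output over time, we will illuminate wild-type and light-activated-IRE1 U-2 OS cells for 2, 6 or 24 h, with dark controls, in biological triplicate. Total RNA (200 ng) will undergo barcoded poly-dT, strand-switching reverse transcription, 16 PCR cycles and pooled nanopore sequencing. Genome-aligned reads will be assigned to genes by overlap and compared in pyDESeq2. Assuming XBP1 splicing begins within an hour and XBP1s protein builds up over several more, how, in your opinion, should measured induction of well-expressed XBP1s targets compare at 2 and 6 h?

Target transcripts lag behind splicing because XBP1s must be translated, enter the nucleus and drive transcription before its target mRNAs accumulate. At 2 h that sequence has barely begun, whereas by 6 h there is more protein and it has had longer to act.

Illumination does more than activate IRE1: it can warm cultures and generate oxidants from medium components such as riboflavin. To reverse the expected order, this would have to impair transcription substantially by 6 h. That is unlikely at ordinary optogenetic doses, and the illuminated wild-type cells would reveal it.

Library preparation also selects material. Poly-dT priming and PCR favour polyadenylated, shorter molecules, but those biases largely cancel for the same gene across samples. IRE1 cleavage could lower counts for its decay substrates, but is unlikely to offset induction across the XBP1s target set. Gene-level assignment merges spliced and unspliced XBP1, which obscures splicing itself without affecting downstream target counts.

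Measured induction should therefore be clearly greater at 6 h than at 2 h. Targets such as DNAJB9 and SEC24D should show little or modest change at 2 h and stronger increases at 6 h, relative to dark controls and after allowing for the wild-type light response.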